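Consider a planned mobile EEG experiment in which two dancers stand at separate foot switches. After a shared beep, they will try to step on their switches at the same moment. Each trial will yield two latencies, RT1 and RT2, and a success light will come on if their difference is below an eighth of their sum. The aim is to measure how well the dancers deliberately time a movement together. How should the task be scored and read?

Both latencies start from one beep, and they set the tolerance as well as the gap. Write their mean as m and their gap as g = |RT1 − RT2|. The success condition becomes g < m/4.

It follows that waiting can turn failure into success. A 200 ms gap fails at m = 0.6 s and passes at m = 2 s. At the fast end the tolerance is small, yet in button games racing often meets it. This may be because speeded reactions are naturally alike, or because partners adopt speed jointly and adjust to feedback. Either way, the success rate alone cannot measure coordination.

Algebra cannot say how many dancers will race, and laboratories' results disagree. Pilot the task, viewing latency distributions and gaps beside successes. Rescore racers who never stepped together to estimate how often speed succeeds without adjustment to that partner.

If racing is common and often succeeds, we want a tolerance that shrinks for fast steps and is unchanged for slow ones. With RT in seconds from the beep, define

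A = (exp(RT) − 1)/2.5 for RT < 1.6 s, and A = RT otherwise.

Near zero, A is about 0.4 × RT. At the breakpoint the curve reaches about 1.58, so the pieces nearly meet, although that does not make the constants optimal. Now award success when

|RT1 − RT2| < (A1 + A2)/8.

The gap stays in raw time. Latencies of 0.5 s now allow about 65 ms instead of 125 ms.

Deliberate steps need time, so begin trials with a 5 s planning period and use a 6 s timeout. Penalize premature and missing steps. Tell dancers that quick responses make success harder, withholding the equation and breakpoint.

The narrowing is certain, but effects on racing, coordination and interbrain coherence are not established. The rule has been used with men in dual fMRI, so pilot it afresh with dancers and EEG. Slow steps retain their wide tolerance, so always report gaps and latencies together. Try the new rule if racing is frequent and successful, and otherwise keep the original and report how often pairs raced.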